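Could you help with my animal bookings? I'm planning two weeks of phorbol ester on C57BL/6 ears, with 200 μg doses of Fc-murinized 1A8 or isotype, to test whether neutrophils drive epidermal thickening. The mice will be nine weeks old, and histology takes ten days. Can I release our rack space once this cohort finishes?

Your calendar assumes that one subtraction will give a clean answer. But when taking one thing away also brings more of another, the outcome could belong to either change, and separating them takes a further experiment.

With your antibody, complete neutrophil loss can come with extra monocytes in blood and skin. Nobody knows why, or whether they affect thickening, but they could mask a difference or produce one.

Keep space for a second two-week run, and let monocyte numbers decide whether you use it. Schedule absolute counts of both cell types in blood at baseline, 24 hours after every dose and before redosing, and in ears at harvest. If neutrophils stay down and monocytes are convincingly stable, release the rack. If monocytes increase, repeat with rat 1A8 and its own inflamed isotype group, verifying that monocytes now hold steady. Rat antibody can deplete poorly in C57BL/6, so allow time for genetic neutropenia, with identical checks, as a fallback.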